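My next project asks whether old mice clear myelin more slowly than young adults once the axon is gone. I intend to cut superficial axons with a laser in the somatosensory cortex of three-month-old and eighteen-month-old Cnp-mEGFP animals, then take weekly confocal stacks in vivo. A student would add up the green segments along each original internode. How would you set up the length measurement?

Adding up green segments works only if the spaces between them are empty. After axon loss, a sheath can look broken while faint membrane may still join its pieces, and limited evidence suggests a confocal can overlook that membrane. You could then mistake thinning for removal.

Start with a few fragmented sheaths and intact neighbors in pilot mice of each age. Rescan with higher power or extra averaging, and compare the spaces with adjacent background. Believe only a narrow strand that tracks the sheath in single optical sections, since blur and passing processes add light too. If none shows, try those sheaths under two-photon, if available, and change instruments only for a meaningful gain in length.

Hold the resulting settings constant for both ages from baseline on. Have your student trace sheaths parallel to the pia on eight-slice projections, including faint links and deducting only signal-free breaks over 1.5 µm. Where a gap stays ambiguous, record the sum as a minimum alongside the end-to-end span. Then compare ages using 100 × current length / baseline length.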